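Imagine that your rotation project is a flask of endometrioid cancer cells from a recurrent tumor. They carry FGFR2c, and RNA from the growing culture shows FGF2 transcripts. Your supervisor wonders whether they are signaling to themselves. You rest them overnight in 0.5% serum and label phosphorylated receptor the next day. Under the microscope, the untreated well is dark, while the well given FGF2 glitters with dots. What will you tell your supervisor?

Before you say no, notice that the RNA came from fed cells and the picture came from starved ones. Some cells need serum to keep making FGF2. Take it away and their receptor falls silent, though it still answers when you pipette ligand onto it. The background you tried to remove may have been your result.

So ask the question in ten percent serum, and run sixteen hours of starvation beside it. In each medium, count dots per nucleus with and without FGF2, and with and without an FGFR inhibitor. Above all, stain for the cells' own FGF2 in both, using wells where you added none. If ligand and inhibitor-sensitive signal disappear together on starvation, you have probably been switching off a loop. Serum can contain activators too, so confirm the ligand by neutralization and its origin by knockdown.

I should warn you that the evidence here is sparse and laboratories get different answers. In some other cell types, FGF loops run happily without serum. Let those two sets of wells tell you which kind you have.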